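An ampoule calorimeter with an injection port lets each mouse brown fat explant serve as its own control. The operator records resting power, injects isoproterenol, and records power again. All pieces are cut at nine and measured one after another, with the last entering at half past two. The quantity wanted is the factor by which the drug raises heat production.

Let fresh tissue produce basal power B and stimulated power S. Waiting on ice leaves S roughly intact but reduces B to fB, so the measured factor is S/(fB). Pairing cannot cancel f, which appears only in the denominator. Even with preservation buffer and rewarming, f can approach one half, making a depressed baseline look like excellent responsiveness.

Therefore, keep queued pieces in nutrient-containing DMEM at 37 °C, where f remains near one for up to six hours. Small losses remain possible, so estimate f by dividing held by fresh basal power per gram.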